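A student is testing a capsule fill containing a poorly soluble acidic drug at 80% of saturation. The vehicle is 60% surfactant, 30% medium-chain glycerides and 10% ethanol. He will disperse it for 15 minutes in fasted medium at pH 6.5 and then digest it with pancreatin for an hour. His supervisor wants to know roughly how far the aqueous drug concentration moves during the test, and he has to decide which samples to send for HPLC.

Most people would first compare a sample taken before digestion with one taken at the end. The following questions examine that choice.

**1. When would that comparison be misleading?**

It can mislead when a formulation is rich in medium-chain lipid and loaded near saturation. The drug starts in fine droplets, which count as aqueous, but can move into a dense oil and precipitate within minutes of enzyme addition. Some then returns, so the final value understates the fall. Such a formulation needs its low sample at about 5 minutes of digestion.

**2. Does this capsule fill call for that early sample?**

No, because it contains twice as much surfactant as lipid. At this composition, dense oil is not expected to form, and digestion should lower the aqueous concentration only slightly. Without that temporary oil phase, he has no reason to expect a deep dip followed by recovery. The ordinary comparison of start and finish will answer his supervisor's question.

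**3. How should he carry out the measurement?**

He should withdraw one sample at the end of dispersion and another after 60 minutes of digestion, inhibiting lipase immediately. He should keep part of each uncentrifuged and spin the rest under identical conditions, such as 9,800 g for 15 minutes at 37 °C. He then assays the supernatants and the uncentrifuged portions and calculates:

Percent aqueous = 100 × aqueous concentration / total concentration.

He should correct for dilution by enzyme and titrant when comparing the two times. If the first value is near the total and the second is similar or a little lower, he can report them as the approximate range. The evidence for surfactant-rich blends covers few compounds, so it is sensible to glance at the spun tubes and confirm that no oil lies above the pellet.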